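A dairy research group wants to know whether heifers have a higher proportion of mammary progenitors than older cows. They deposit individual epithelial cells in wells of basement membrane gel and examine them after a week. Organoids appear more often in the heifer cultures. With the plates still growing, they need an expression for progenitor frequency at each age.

The natural first move is to divide organoids by wells seeded. Consider what generates that ratio. A cell founds a productive clone with probability f, and that clone reaches visible size with probability d. Ignoring unproductive structures, the visible fraction is v = f × d. The ratio between ages is therefore (f₁/f₂) × (d₁/d₂). Halving detection looks exactly like halving frequency, however many plates are scored.

Recovering f requires a test that small clones can pass. Dissociate each well separately, replate it under colony-forming conditions, and call it positive if epithelial colonies grow.

Every positive well was either visible or apparently vacant. If a and b are the positive proportions in those classes, then

f = v × a + (1 − v) × b.

Inspection assumes that a is one and b is zero. Only replating the vacant-looking wells supplies b, which must be measured at both ages because mouse values may not hold in cattle.

Finally, plating a fraction p of a clone and obtaining c colonies implies an output of c/p. Report its distribution alongside f, so that fewer progenitors can be distinguished from less productive ones.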